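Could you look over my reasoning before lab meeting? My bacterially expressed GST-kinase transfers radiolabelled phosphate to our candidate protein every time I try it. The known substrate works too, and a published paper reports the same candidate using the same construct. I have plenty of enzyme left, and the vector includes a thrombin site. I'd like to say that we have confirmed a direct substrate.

First find out whether the activity survives without GST. Fusion preparations can modify proteins that the untagged kinase leaves alone, even while the known substrate behaves normally. A paper using your construct could share that artefact.

Digest half your stock, remove thrombin and free GST, and confirm cleavage on a gel. Compare it with the mock-treated half on both substrates, at equal molarity and within the linear range. If candidate labelling alone disappears, attribute it to the tagged preparation. For lab meeting, say that the fusion phosphorylates the candidate and that tag independence is untested.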